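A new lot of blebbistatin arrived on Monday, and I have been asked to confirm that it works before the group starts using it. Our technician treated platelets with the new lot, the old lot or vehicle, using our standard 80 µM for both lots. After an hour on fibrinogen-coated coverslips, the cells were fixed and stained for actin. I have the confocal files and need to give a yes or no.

Do I need anything beyond these files? I would if the dose were low, because mildly inhibited platelets keep their shape, and I would have to look for looser packing in bundles and adhesions by super-resolution. Our 80 µM, however, should shut myosin down almost entirely, well past the point where morphology changes. Confocal images are enough. I will code the files and measure alignment, circularity and actin nodules as usual. If the new lot disorders actin and roughens outlines relative to vehicle, as the old lot should, it passes.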